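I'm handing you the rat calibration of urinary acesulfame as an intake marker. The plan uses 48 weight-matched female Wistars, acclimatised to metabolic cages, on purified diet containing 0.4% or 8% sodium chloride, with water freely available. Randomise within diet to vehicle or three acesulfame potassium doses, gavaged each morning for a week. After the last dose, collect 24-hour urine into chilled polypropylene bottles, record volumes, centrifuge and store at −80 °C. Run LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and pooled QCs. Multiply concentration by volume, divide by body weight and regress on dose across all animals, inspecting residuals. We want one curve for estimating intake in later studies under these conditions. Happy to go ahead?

The strongest challenge to a single curve is the twentyfold difference in dietary salt. Rats on 8% sodium chloride will drink and urinate much more, so the same dose will produce a much lower urinary concentration. You multiply by the full 24-hour volume, however, which gives the amount excreted and cancels the dilution.

Salt could also change filtration or tubular handling. Acesulfame is well absorbed, essentially unmetabolised and excreted mainly in urine within hours, so altered clearance should shift the timing more than the daily total. After a week of dosing, output over one dosing interval should approximate the absorbed daily dose, with carryover from the previous day balancing what remains at the end. Gavage prevents differences in appetite or thirst from changing intake, and scaling by body weight accommodates any slower growth on high salt.

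In the assay, salty urine could suppress ionisation of this polar, early-eluting compound. The deuterated standard should experience nearly the same suppression, with matrix-matched calibrators and pooled QCs providing further protection. Acesulfame is stable and very water soluble, so losses to chilled polypropylene, the centrifuge pellet or frozen storage are unlikely to matter. Small urine volumes lose proportionally more on cage funnels, but that should be modest, and a meaningful difference between diets would appear in your residuals. Vehicle animals will reveal any background from feed or water.

Pooling is also reasonable by design. Randomising within diet keeps salt from being confounded with dose, and you intend to use the curve only under these conditions, so transfer to males, spot samples or other dosing patterns is not at issue.

I am happy to go ahead as planned. I am fairly confident that the risk of salt materially biasing the common curve is low, because total daily excretion should follow intake regardless of urine volume.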